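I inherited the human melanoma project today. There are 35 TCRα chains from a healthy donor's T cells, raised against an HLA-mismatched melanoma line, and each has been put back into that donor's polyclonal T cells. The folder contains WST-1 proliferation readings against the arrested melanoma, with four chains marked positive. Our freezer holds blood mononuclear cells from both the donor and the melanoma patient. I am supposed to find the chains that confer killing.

I can't stop at those four, because killers may barely divide against melanoma. I might lose half, though that estimate comes from thin mouse evidence.

The patient's blood cells can play the role of splenocytes, offering matching HLA on professional antigen-presenting cells. I'll screen all 35 against arrested patient cells and melanoma in parallel, with autologous, untransduced and vector-only controls. Passing either earns a 24-hour killing test at 2:1, and specific killing decides what stays. I'll include some double negatives to see what both screens miss.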